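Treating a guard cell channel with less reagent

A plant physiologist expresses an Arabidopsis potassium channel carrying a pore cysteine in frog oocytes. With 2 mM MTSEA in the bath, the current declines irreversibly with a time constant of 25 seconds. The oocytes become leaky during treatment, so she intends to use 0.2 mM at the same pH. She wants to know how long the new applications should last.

Proportional scaling predicts a time constant of 250 seconds, but millimolar reagent can nearly saturate modification, apparently because the cysteine is only slowly exposed. Tenfold dilution might then merely double it. Evidence for this behavior is limited, so she should measure τ at 2 and 0.1 mM and plot it against 1/C, leaving the intercept free. In τ ≈ τmin × (1 + K/C), the intercept is the floor τmin, and slope divided by intercept gives K, the half-saturating concentration. She can then read off τ at 0.2 mM and apply reagent for four to five time constants, confirming a plateau.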